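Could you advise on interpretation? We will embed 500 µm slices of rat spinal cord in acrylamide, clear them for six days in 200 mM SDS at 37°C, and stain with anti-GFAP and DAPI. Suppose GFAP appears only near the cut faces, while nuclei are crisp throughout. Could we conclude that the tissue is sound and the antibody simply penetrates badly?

Not yet, because you would be vouching for a long, harsh treatment with a signal other than the one you need. Extended processing can pass its optimum for one target while another still looks excellent. Overnight hot guanidine lysis of dried blood spots, for unknown reasons, can make scarce malaria DNA undetectable even as human DNA recovery improves.

DAPI could reassure you just as falsely, and you might discard a good antibody when the six days were to blame.

In 500 µm brain sections cleared your way, labeling can peak at one to two days and reach less deeply by three, probably through epitope damage. Reports are mixed, and for cord this is only a suspicion. Clear matched slices from three rats for one, two, three and six days, stain for 18–24 hours, and image them identically. Compare brightness and the depth at which background-corrected GFAP signal halves. If over-clearing is responsible, a shorter time should label deeper. Choose by that profile, however transparent the slices look.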